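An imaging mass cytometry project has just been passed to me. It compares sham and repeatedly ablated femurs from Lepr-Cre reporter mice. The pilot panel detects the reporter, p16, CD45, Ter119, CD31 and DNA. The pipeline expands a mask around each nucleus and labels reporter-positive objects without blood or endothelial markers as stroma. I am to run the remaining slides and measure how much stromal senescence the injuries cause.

Adipocytes would pass every one of those gates. Repeated injury generates them from labeled stroma, and a small mask around a flattened nucleus hides the lipid droplet beside it. They could supply most of my "stromal" p16.

I'll add perilipin and LepR to the panel and check nuclear assignment by confocal microscopy on neighboring sections. Then I'll calculate cell density and p16 frequency per mouse for adipocytes and for LepR-positive, perilipin-negative cells. Only a frequency above sham in the second group would point toward stromal senescence.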